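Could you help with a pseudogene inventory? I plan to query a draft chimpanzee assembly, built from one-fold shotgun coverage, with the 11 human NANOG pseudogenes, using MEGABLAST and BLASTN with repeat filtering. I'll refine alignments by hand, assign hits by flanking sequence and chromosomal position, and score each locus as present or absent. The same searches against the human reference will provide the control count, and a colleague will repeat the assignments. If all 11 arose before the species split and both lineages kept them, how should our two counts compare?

Let's start with the biology. If both lineages kept all 11, we have 11 in each genome. Orthologous copies should be roughly 98 to 99% identical, so BLAST will find them easily wherever the sequence exists. Repeat filtering may mask some flanks, but we can realign those unmasked, so that is a small worry.

Now let's draw the reads landing on the chimp genome. One-fold coverage is an average, and random reads pile up in some places and miss others. The chance that a base is never read is e to the minus one, or about 37%. We are therefore comparing an essentially complete human reference with at most about 63% of the chimp sequence.

Does that lose whole loci? A pseudogene a kilobase or two long will often be touched by some read, so we won't necessarily lose 37% of them. But an internal fragment can look like several NANOG copies, and our assignment needs sequence running into a unique flank. If each end has roughly a 50 to 60% chance of being usefully covered, we get at least one end about 75 to 85% of the time. That gives us all 11 only about one time in ten, before allowing for reads left out of the assembly or contigs left unplaced. Our colleague will meet exactly the same gaps, and the human control only shows that the search works on finished sequence.

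So we should expect 11 in human and fewer in chimp, roughly seven to nine confidently assigned and many of those partial, even though nothing was gained or lost. Let's score loci as present, absent or unresolved, and reserve absent for continuous chimp sequence joining both flanks without the pseudogene between them. For the unresolved ones, we can search the raw reads and a deeper assembly, or run PCR from the flanks, before calling any copy human-specific.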